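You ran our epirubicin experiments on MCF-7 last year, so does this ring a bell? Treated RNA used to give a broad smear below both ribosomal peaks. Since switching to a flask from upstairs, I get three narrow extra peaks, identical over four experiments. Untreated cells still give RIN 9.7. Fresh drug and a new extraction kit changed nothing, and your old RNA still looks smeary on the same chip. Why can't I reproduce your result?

I didn't run those experiments, but my best bet is mycoplasma in the upstairs cells. Chemotherapy typically gives a broad rRNA smear in clean cells, and infection can turn that into a few sharp peaks while untreated RNA looks intact. Your checks largely clear the drug, kit and chip.

Peak shape alone doesn't prove infection. Apoptosis can also give sharp fragments, and true MCF-7 lacks caspase-3, so another line could respond differently.

- Test the cultures you used for mycoplasma by PCR first, and quarantine them meanwhile.
- Thaw and test the old stock, then treat both in parallel, matching medium, density, dose and timing, and collecting floating cells.
- Send both for STR profiling. A caspase-3 blot is a quick interim check, since a full-length band argues against pure MCF-7.

Replace misidentified or infected cells and repeat. If they were infected, a return to the smear in clean cells implicates mycoplasma. If both are clean MCF-7 and still differ, subline drift is likely, so use the old stock for continuity.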